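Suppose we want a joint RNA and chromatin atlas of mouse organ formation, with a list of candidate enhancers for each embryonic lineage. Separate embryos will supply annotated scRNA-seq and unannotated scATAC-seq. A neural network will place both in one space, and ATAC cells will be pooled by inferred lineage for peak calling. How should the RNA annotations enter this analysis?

Enhancer lists inherit errors in ATAC labels. Those labels depend on ATAC cells landing beside matching RNA cells. A linear classifier loss on RNA labels scores only RNA cells, so satisfying it need not improve that placement. In practice it seldom clearly helps, harms GLUE, and makes about half of methods more confident on lineages the reference lacks.

It follows that supervision must earn its place on held-out annotated ATAC cells, except in scDML, which gains substantially. Without such a win, build the atlas unsupervised, label each ATAC cell by its 30 nearest RNA neighbors, and then pool.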